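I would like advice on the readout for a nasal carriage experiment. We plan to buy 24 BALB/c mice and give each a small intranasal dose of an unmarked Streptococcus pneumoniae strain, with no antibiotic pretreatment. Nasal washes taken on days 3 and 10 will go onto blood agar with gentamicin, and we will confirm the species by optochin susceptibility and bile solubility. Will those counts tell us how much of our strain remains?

A colony count represents your inoculum only if nothing else in the sample passes the same identification tests. That condition can fail when purchased mice receive a low nasal dose of Staphylococcus aureus. They can yield a different S. aureus strain, even one of the same multilocus sequence type, with no detectable inoculum. Those experiments need arrival screening and spa typing of recovered colonies.

You are giving S. pneumoniae, however. Any S. aureus, whether from the supplier or your facility, will fail your pneumococcal identification and cannot enter the confirmed count. Spa typing would add nothing.

Plate dilutions of the inoculum to establish the delivered dose. Collect a fixed volume of wash from each mouse, plate serial dilutions and count the alpha-hemolytic colonies with pneumococcal appearance. Confirm representatives with your two tests. Calculate CFU per wash as colonies multiplied by the dilution factor and by total wash volume, divided by the volume plated, and state the detection limit.

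Go ahead as planned, and report the species-confirmed counts as carriage of your strain.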